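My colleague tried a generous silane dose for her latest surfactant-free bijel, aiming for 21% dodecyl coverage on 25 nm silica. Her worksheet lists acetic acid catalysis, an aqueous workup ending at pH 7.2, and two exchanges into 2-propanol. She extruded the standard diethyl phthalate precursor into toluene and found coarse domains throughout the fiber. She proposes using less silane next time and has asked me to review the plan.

Reduce the coverage as she proposes, starting near 17%. Coarse domains would point to residual acid if the particles had entered alcohol straight after three water washes, which leave them weakly ionized at about pH 3. Hers entered from pH 7.2, so that cause is absent and extra base is unnecessary. Near neutral pH, dodecyl coverage around 20% can itself produce coarse structures. She should keep her workup unchanged, graft a new batch and check the pore sizes from core to rim.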